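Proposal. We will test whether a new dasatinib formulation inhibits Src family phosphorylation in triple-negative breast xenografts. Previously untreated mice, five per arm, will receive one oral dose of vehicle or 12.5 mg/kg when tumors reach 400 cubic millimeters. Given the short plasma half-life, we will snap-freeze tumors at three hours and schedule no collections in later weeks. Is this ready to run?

Review. The sampling window is chosen from plasma kinetics, which can mislead when tissue stays altered after a drug has gone. Following weeks of dasatinib, xenografts can show reduced phosphorylation of Src kinases and their substrates for one to three weeks, for unknown reasons. In that setting, dismissing late samples would sacrifice useful material.

That concern arises from prolonged dosing, however, and these mice get a single dose with no earlier exposure. The question is acute inhibition by a reversible inhibitor, for which sampling while drug is circulating is standard pharmacology. Single-dose kinetics are the appropriate guide to a single-dose experiment.

The plan is ready, and needs no washout arms. Collect both groups at three hours, freeze each tumor immediately, and compare Src family phosphorylation with the vehicle mean as proposed.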